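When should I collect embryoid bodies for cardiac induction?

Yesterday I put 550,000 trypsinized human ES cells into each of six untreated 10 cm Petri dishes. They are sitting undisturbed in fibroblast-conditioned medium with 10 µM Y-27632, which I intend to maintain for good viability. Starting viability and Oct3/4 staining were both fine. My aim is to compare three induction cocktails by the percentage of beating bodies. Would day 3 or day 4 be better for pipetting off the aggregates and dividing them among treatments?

Neither day is likely to give you enough aggregates. You have seeded roughly 10,000 cells/cm², and at that density, conditioned medium plus continuous Y-27632 favors single cells growing on the plastic. Untreated polystyrene stops being a nonadhesive surface under these conditions. The drug also relaxes the ROCK-driven myosin II activity that holds neighbors together. Pipetting off the medium would leave most of your living material behind, and your cocktails would be tested on unrepresentative scraps.

Restart the aggregation step with three changes:

1. Use unconditioned medium.
2. Leave out Y-27632.
3. Put about ten million cells in each untreated 10 cm dish.

Make sure floating bodies have formed before assigning treatments.

Support for this attachment behavior is limited to a few lines, so check yours by rocking a dish while focusing on its bottom. Cells that stay put may still be useful stock, since they can self-renew while scattered. Before reusing them, verify Oct3/4, Nanog and three-germ-layer potential, and see whether they rebuild colonies on Matrigel once the drug is withdrawn.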